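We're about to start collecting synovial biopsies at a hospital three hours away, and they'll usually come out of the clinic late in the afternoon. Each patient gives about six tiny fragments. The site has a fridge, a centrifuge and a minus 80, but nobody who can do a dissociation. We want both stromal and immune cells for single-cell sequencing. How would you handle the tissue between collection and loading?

I would cryopreserve the fragments intact on site, then thaw and dissociate them in batches in your lab. This is well established for synovium and recovers both stromal and immune cells.

Have staff collect into cold medium and freeze within an hour or two. Fragments vary, so pool them, fixing one for histology if you can spare it. Use 1 mL of cold CryoStor CS10 per vial, allow 10 minutes on ice, and freeze overnight at minus 80 in a CoolCell. Ship on dry ice within a week or two, then store in liquid nitrogen.

Thaw quickly at 37°C, rinse in medium with 10% serum, then in plain RPMI. Mince and digest for about 30 minutes at 37°C with Liberase TL and DNase I, each at 100 µg/mL. Quench, filter at 70 microns and keep cold. Sort live cells if viability is below about 80%, and load promptly at around 1,000 cells/µL.

Freezing loses most neutrophils. If they matter, consider on-site fixation for 10x Flex, accepting a probe-based readout without standard receptor sequencing. Overnight shipping at 4°C in HypoThermosol is another option if you can always process the next morning.

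Before starting, rehearse with biopsy-sized pieces of arthroplasty tissue, comparing fresh and frozen, to confirm that six fragments yield enough.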